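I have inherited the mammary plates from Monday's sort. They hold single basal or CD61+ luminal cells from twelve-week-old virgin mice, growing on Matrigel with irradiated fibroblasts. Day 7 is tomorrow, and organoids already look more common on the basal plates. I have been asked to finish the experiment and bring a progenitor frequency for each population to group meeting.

What would a blank well tell me? Its founder might have died, or it might have made a clone too small to see. Luminal clones tend to be small, so I could miss about half of them and announce a basal advantage that does not exist. I need to test what the blank wells contain.

After noting visible structures, I will harvest every well individually. That means 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes and pipetting. Each harvest goes onto irradiated fibroblasts in colony medium with serum and EGF. I need 5% oxygen and 10 µM Y-27632, or I will underdetect basal colony formers. I will dilute big clones and plate everything else whole.

After 6–7 days, any epithelial colony makes its source well positive. My frequency is positives over wells assayed. Output gets its own plot, showing colonies divided by fraction plated for each clone, with medians.

Could an undivided founder give one colony? Yes, so I will also see whether demanding several changes my answer.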